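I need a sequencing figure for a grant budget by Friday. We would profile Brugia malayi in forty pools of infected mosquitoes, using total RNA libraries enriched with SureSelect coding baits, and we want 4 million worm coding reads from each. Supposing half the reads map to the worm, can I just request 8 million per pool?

No, because rRNA carries through total RNA capture, leaving only about a quarter of worm reads coding. Divide desired counts by (worm-mapped fraction × coding fraction): 4 million / (0.5 × 0.25) is 32 million per pool. Selecting poly(A) RNA before capture cuts the requirement roughly two- to sixfold.

Results vary among labs, so include a shallow total RNA pilot of your least infected pool, keeping multimappers to reveal rRNA. Keep total RNA if it proves affordable. If rRNA dominates, test a selected aliquot and switch if it yields more. For Friday, budget for selection, that pilot and 16 million reads per pool.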